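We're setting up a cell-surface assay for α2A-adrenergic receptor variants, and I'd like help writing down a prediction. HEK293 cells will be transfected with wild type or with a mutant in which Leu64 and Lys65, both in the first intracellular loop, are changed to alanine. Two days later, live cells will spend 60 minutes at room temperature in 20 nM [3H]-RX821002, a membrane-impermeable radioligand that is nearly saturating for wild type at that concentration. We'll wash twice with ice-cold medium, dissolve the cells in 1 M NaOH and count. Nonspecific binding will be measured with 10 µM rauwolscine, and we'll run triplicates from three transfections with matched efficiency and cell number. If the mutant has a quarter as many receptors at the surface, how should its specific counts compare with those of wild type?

Your assay was developed for receptors with normal ligand binding, and it quietly relies on two of their properties: nearly every accessible receptor is occupied, and the ligand stays bound during washing. The question is whether your mutant keeps both, since weaker binding would look like fewer receptors.

For occupancy, take a rough wild-type Kd of 1 nM, so that 20 nM fills about 95% of sites. A threefold loss of affinity would still fill 87%, moving your expected ratio from 25% to about 23%. Affinity would have to fall roughly twentyfold to halve the signal. That is unlikely here, because Leu64 and Lys65 lie on the cytoplasmic face, away from the pocket formed by the transmembrane helices. Loop mutations can alter G protein coupling, but that mainly affects agonist affinity, and RX821002 is an antagonist. They can also impair folding, but badly folded receptors are mostly retained inside the cell, which is a real loss from the surface.

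Retention during washing depends on the same pocket. The mutant would need a much faster off-rate to lose appreciably more ligand in two quick, ice-cold washes, and the position of these substitutions gives little reason to expect that.

I would write down that the mutant's specific counts should be about 25% of wild type, a reduction of about 75%, after subtracting each construct's rauwolscine value. Total counts will fall by a smaller proportion, because nonspecific binding should be similar for both.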